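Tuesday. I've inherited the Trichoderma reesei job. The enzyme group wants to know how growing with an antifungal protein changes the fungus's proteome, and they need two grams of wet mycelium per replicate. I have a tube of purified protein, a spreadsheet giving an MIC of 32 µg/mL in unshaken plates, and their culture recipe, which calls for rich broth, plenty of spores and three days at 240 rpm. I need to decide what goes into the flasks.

Ordinarily I'd take a tenth of the MIC and set up spare flasks, but that assumes plate potency carries over to the shaker. With protein present from the start, a sixtieth can leave nothing to filter, and half of that can leave only about a twentieth of normal biomass. I can't rely on rich broth or plentiful spores to rescue it.

That behavior is known from just one protein and fungus, without an explanation, so I'll check mine. I'll follow their exact recipe in the final flasks, with one untreated culture and a halving series from 2 down to about 0.03 µg/mL. If all grow normally I'll go higher, and if none of the treated ones grow I'll go lower. Once a dose gives repeatable partial growth, two grams divided by its yield, rounded up, sets my flask count. The main run should reproduce that treated-to-control ratio.

Could I just grow the mycelium first and treat it for a couple of hours at around MIC/4? That would suit a question about the acute response. But brief and continuous exposure can push the same genes in opposite directions, and they asked about growth with the protein. The pilot comes first.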